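# Checking for PA28 and LMP7 loss in mouse macrophages

When you profile proteasomes from mouse bone marrow macrophages on glycerol gradients, losing PA28α/β leaves Suc-LLVY-AMC cleavage nearly unchanged. PA28 strongly stimulates purified 20S cores, and LMP7 cleaves this substrate, so you might expect normal activity to show that both are present. It does not reliably confirm either.

The small PA28 effect holds for constitutive knockouts on 20–40% glycerol gradients with ATP, assayed with about 100 μM substrate and no SDS. One guess is that 19S-capped particles dominate the signal and stay active without PA28, although the long spin and assay dilution could instead remove PA28 activation from wild-type samples. Whether cleavage also misses PA28 loss in fresh macrophage lysates, in human or interferon-stimulated macrophages, or after acute depletion isn't established.

Losing LMP7 lowers cleavage under these gradient conditions, while the amounts of cores, PA28, 19S and PA28-capped complexes stay similar. However, results differ between labs, with similar cleavage in whole macrophage lysates on an LDLR-deficient background and much higher cleavage in purified knockout 20S. Purified human immunoproteasome and standard cores can also have similar baseline activity. The cause of this disagreement is unknown.

Activity remains informative about PA28 in other settings. Adding PA28 changes peptide processing by purified cores, and knocking it out lowers labeling by a pan-reactive activity probe in intact mouse splenocytes. PA28α knockdown also lowers activity in human myeloma cells, although it reduces LMP7 and doubly 19S-capped proteasomes too.

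Check how both knockouts behave in your own preparation:

1. Prepare wild-type, PA28α/β-knockout and LMP7-knockout macrophages alongside your samples.
2. Blot for both PA28 and LMP7. Lysate blots show abundance, but not whether PA28 is docked on cores.
3. Compare Suc-LLVY-AMC cleavage across the blot-confirmed controls, using equal protein loads and the preparation you intend to use. Repeat with independent cultures.
4. To check core abundance and assembly, start with native gels probed for α4 (core), Rpt6 (19S) and PA28β. The gel is working if free PA28 separates from PA28 that migrates with α4. Expect 19S-20S-PA28 hybrids to run close to 19S-20S particles, and use the PA28 knockout to identify nonspecific PA28β bands.

Then decide separately for each protein. If its knockout's activity overlaps wild type, rely on the blot. If the knockout separates reproducibly in either direction, use activity as a first screen and confirm by blot.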